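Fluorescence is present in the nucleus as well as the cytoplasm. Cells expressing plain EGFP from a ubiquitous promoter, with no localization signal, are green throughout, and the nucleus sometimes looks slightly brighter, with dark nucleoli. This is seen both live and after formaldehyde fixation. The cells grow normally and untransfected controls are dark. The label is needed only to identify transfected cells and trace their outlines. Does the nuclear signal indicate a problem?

No, this is exactly how plain EGFP should look. At about 27 kDa, it is small enough to diffuse through nuclear pores, so it fills both compartments without a localization signal. The nucleus often looks a little brighter because it lies in the thickest part of the cell and has no membrane-bound organelles taking up space. Nucleoli look dark because their dense contents partly exclude the protein.

You can carry on with this construct, and a few habits will help with tracing:

- Set the exposure for the thin cell edges, even if the nucleus saturates, and take a shorter exposure too if you ever need intensities.
- Set the cutoff for transfected cells using your untransfected controls at the same settings.
- Keep using formaldehyde, typically 4% for 10 to 15 minutes, because methanol can quench EGFP and let it wash out.
- If fine processes are too faint, boost them with an anti-GFP antibody. Membrane-targeted EGFP is the better choice if you need to separate touching cells.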